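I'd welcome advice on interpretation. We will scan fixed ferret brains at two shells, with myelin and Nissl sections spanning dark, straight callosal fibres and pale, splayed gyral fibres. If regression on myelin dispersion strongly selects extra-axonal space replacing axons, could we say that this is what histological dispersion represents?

Your comparison varies two qualities but names only one, and the unnamed quality can drive the result. Protein interaction software has this problem: it can seem good at finding partners just by favouring self-binding proteins, which are easier guesses.

Your splayed fibres are also pale, so you might assign a density effect to dispersion. That occurs in macaque white matter, and I would suspect it in ferret.

Dispersion and axon replacement differ mainly by a small movement of the spherical mean, so anticorrelated density can produce a confident wrong answer. Hold the claim until you have checked that correlation and regressed on density and dispersion from both stains jointly, centred and with an intercept. If my suspicion is right, the adjusted dispersion slopes should show reduced anisotropy with almost no change in either mean.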